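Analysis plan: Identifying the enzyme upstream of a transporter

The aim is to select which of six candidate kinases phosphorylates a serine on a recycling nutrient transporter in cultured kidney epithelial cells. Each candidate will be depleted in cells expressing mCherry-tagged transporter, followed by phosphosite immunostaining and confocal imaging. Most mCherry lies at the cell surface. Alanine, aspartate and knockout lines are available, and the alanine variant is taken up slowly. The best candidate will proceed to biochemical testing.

Candidates will be ranked only after we locate the phosphorylated pool. Slow uptake of the alanine variant suggests that it is internal and transient. Surface staining could then be at background with or without depletion, making the responsible kinase appear irrelevant.

We will first blot wild-type, dephosphorylated, alanine and aspartate transporter. If the antibody is phosphospecific and also binds aspartate, that line will be tried as the detection control. Its epitope resists phosphatases, so it may stain at surfaces where wild type does not, and it cannot report kinase activity.

We will then image cells with and without a recycling block shown to accumulate mCherry internally, scoring surface and interior separately. Alanine cells and knockouts lacking cross-reactive relatives will receive the same block. Independent pilots will set thresholds.

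If only wild type gains tag-associated signal, the endpoint will be background-subtracted internal antibody intensity divided by internal mCherry, relative to control depletion under the same block. Because this approach has little precedent and trapping may induce phosphorylation, hits will require confirmation without the block.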